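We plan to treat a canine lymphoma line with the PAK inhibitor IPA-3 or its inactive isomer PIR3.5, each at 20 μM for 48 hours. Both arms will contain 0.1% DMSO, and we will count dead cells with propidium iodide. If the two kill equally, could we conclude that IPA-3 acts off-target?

Best answer: Unequal solvent is the usual worry, but yours is matched. My concern is that your only reference is another intervention. When a blank produces the measured outcome by its own route, a real effect disappears. In bacterial capture assays, control particles lacking the target protein can stick anyway, probably through sugars, and subtracting them understates capture.

Here, PIR3.5 toxicity could mask killing that really depends on PAK. In human HL-60 cells, this "inactive" isomer is about three times as lethal as IPA-3, for unknown reasons. For dog cells that is only a suspicion, because each line needs its own validation.

So no, a tie would leave the mechanism open. Compare untreated cells and vehicle with both compounds at 5, 10 and 20 μM, at one density, since density affects IPA-3 uptake. If PIR3.5 kills substantially, report it, don't subtract it, and test PAK dependence with an unrelated inhibitor and genetic depletion.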